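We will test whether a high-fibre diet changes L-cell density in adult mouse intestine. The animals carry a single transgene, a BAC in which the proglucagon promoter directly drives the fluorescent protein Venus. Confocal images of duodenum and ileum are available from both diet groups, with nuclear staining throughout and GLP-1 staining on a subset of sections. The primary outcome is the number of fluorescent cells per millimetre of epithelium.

Scoring the lamina propria with vimentin and α-smooth muscle actin is necessary when BAC proglucagon-Cre supplies the label, because that driver permanently marks hormone-negative villus mesenchyme as well. These mice have no Cre. Venus reports current promoter activity and does not mark that population, so routine epithelial counting applies.

We will confirm overlap with GLP-1 in the stained subset, count nucleated Venus-positive cells blind to diet, and divide by epithelial length. Diets will be compared within each region using one mean per mouse.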